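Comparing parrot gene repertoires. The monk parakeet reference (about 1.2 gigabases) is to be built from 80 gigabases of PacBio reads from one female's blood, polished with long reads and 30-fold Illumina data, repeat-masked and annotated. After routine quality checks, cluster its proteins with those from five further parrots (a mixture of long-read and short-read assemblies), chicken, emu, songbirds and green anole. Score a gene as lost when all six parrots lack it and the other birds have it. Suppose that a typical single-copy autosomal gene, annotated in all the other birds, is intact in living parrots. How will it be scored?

Inferring gene loss from protein clusters works best in well-assembled genomes whose genes are readily sequenced, annotated and recognised across species. Birds mostly meet those conditions, having compact genomes, modest repeat content and conserved gene structures. Here, 80 gigabases over 1.2 gigabases gives roughly 67-fold long-read coverage, and Illumina polishing should remove most indels that would otherwise resemble frameshifts. Nucleated red cells supply good DNA, and using a female halves coverage of Z and W without affecting the autosomes.

The main exception is GC-rich, repetitive sequence, especially on the smallest microchromosomes. Genes there can be missing from several assemblies for the same reason, so six absences are not fully independent evidence. To be falsely scored as lost, however, a gene must escape all six parrot assemblies, including the long-read ones, while being recovered in every other bird. Difficult sequence composition tends to be shared among birds, so annotation in all the others already selects for accessible genes. Shared dropout could account for an appreciable part of a short list of candidate losses, which merits checking against raw reads and flanking genes, but it would affect very few of the many thousands of intact genes.

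Annotation or clustering could also fail if masking hid exons or if the parrot proteins had diverged enough to form a separate cluster. An ordinary single-copy gene is neither repeat-like nor that divergent, particularly with songbirds, the closest relatives of parrots, in the comparison. A broken model in one or two species would not meet the loss criterion.

The gene will therefore be scored as retained. It should cluster with its orthologues from the other birds and be present in the monk parakeet and most or all of the remaining parrots, although recovery in just one is enough to prevent a loss call.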